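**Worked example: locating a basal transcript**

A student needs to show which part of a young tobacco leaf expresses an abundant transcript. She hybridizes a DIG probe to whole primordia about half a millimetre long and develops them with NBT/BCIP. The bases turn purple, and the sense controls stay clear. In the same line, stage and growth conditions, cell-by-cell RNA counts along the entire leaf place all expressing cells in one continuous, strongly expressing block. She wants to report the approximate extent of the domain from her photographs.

Before measuring a stained region, ask what might lie outside it. Alkaline phosphatase staining shows broad patterns well but can overlook isolated expressing cells, probably because it is less sensitive than amplified fluorescence. For a gene such as SPCH, which may be active in scattered cells beyond a strong basal zone, this can shorten the apparent domain and conceal overlap with MUTE. Such boundaries call for tyramide amplification and confocal imaging of tissue cleared in ClearSee with Calcofluor White.

In this example, the RNA counts already cover the entire leaf and place every expressing cell in a single strong block. There is no scattered population to overlook, so the student can use her photographs.

She should select intact primordia developed under the same conditions and check each against the sense controls. She then measures from the leaf base to the distal edge of the purple region and divides by primordium length. Reporting these fractions with their spread, the primordium lengths and a representative image answers her question without further staining.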